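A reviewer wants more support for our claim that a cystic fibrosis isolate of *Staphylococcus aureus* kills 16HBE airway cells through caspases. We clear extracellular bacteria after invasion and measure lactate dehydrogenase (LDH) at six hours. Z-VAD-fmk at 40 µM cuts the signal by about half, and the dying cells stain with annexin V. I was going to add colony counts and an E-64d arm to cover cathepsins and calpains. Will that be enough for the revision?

Colony counts and host off-target controls are the customary additions, but neither would expose the main alternative here. Z-VAD-fmk also inhibits staphopain A, a secreted *S. aureus* protease that promotes epithelial death with blebbing and annexin V staining. Bacteria lacking it invade, escape the phagosome and begin replicating normally, so counts can match. E-64 inhibits it even more strongly, which makes protection by E-64d ambiguous too.

Most lysis at six hours can depend on this enzyme, so even partial inhibition might explain your result. I would revise as follows.

1. Confirm that your isolate secretes staphopain A.
2. Measure cleavage of a fluorogenic substrate by the purified enzyme at Z-VAD-fmk concentrations below, at and above 40 µM. Run vehicle, no-enzyme and E-64 wells alongside.
3. Put most of your effort into testing drug and vehicle on a matched set of wild-type, staphopain A-deficient and complemented strains, beside your isolate. Correct each reading with its uninfected counterpart, then compute protection as 1 − (drug LDH / vehicle LDH).
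4. Add later samples. The mutant only delays death and may catch up by ten hours. Until it causes appreciable lysis, the ratio means little.
5. Read protection against the mutant as evidence of another target. If protection vanishes, the drug could be inhibiting either staphopain A or caspases downstream of it.
6. Distinguish these using caspase knockout cells, and image a caspase reporter with a membrane-impermeant dye. Late activation occurs in staphopain-driven death and does not prove causation.

Adding purified protease to the medium is no shortcut, because killing requires cytosolic bacteria.

The share of protection due to staphopain inhibition within cells remains unknown. If time runs out, write: "Z-VAD-fmk approximately halved LDH release at six hours. Since it inhibits staphopain A as well as caspases, caspase dependence remains unproven."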